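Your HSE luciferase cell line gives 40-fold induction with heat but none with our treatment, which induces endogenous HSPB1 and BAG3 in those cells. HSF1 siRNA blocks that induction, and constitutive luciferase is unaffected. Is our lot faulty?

Your lot is very unlikely to be faulty, given the 40-fold heat response. HSF1 can induce native genes without measurably activating a minimal HSE promoter. The likeliest explanations are:

- Activation is weaker or differently timed. Run a dose series at 2, 4, 8, 16 and 24 hours, alongside a mild 41°C shock.
- HSPB1 and BAG3 need HSF1 plus another factor, such as NRF2, whose sites the reporter lacks. A native promoter reporter would suit this better.
- Treatment impairs production of new luciferase, which an existing constitutive pool can mask. Try washout and 3 to 6 hours of recovery.

To distinguish these, measure luciferase, HSPA1A and BAG3 mRNA together. Luciferase mRNA rising without light implicates translation or folding. If only endogenous genes respond throughout, use their qPCR as your readout.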